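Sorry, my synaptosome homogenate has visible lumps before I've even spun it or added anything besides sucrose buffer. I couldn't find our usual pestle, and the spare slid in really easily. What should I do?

The spare pestle is most likely too loose, so tissue is slipping past it without being sheared. Your prep should be fine if it has stayed cold, since underhomogenizing is easy to correct.

1. Keep the sample on ice and check the fit in a matching tube with buffer only. The right pestle gives steady resistance and some suction on withdrawal. If it drops straight down, it is too loose. On Dounce sets, A is usually loose and B tight, but trust the feel.

2. Borrow a matched pestle and tube, ideally glass and Teflon with about 0.1 to 0.25 mm clearance. Rinse and chill both.

3. Check that you have roughly 10 mL of buffer per gram of tissue. Let the lumps settle for a minute or two and move the cloudy liquid to a cold tube, so the synaptosomes already released aren't sheared again.

4. Snip any large pieces, add a little cold sucrose buffer, and give the lumps 6 to 10 slow strokes, at about 800 rpm if motor driven. Keep the pestle submerged to avoid foam, and stop once it looks evenly milky.

5. Pool both portions and carry on with your first spin, typically 1,000 g for 10 minutes at 4 °C. A few white or stringy scraps are usually white matter, meninges or vessels, and will pellet here.

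If you can't find another homogenizer within about half an hour, mince the lumps finely and give them 10 to 15 more strokes with the spare. Spin, rehomogenize the pellet in fresh buffer, spin again and pool the supernatants. Expect a somewhat lower yield. Avoid a sonicator or blade homogenizer, which can rupture the terminals.

Note the change in your records, because it may affect comparisons with earlier preps, and treat any remaining samples today the same way. Saving a little of the pooled homogenate will let you check that synaptic marker enrichment matches your usual result.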